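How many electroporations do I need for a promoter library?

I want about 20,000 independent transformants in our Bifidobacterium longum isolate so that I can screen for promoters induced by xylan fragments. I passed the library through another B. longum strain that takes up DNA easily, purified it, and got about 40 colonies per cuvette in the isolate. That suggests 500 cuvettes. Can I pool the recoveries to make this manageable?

Check your DNA source before scaling up, because it may be what makes that number so large. Restriction–modification systems vary within B. longum. The intermediate strain's methylation may leave your isolate's restriction sites exposed, and it might also attract enzymes that cut methylated DNA. Such plasmid can transform worse than unmethylated DNA, although nobody knows how often.

Amplify the verified library in dam⁻ dcm⁻ E. coli, keeping enough colonies to preserve its diversity. If you have a restriction-deficient derivative of your own isolate with its methylation intact, prefer that host, which can improve yields a hundredfold or more.

Next, electroporate one batch of the isolate with equal amounts from each source, in triplicate, alongside a no-DNA control. Efficiency is colonies ÷ (micrograms used × fraction plated). Keep a Bifidobacterium donor only if it beats the unmethylated preparation.

The number of cuvettes is then 20,000 ÷ (efficiency × micrograms per cuvette), provided you keep the DNA dose you tested. You can pool the recoveries from those.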